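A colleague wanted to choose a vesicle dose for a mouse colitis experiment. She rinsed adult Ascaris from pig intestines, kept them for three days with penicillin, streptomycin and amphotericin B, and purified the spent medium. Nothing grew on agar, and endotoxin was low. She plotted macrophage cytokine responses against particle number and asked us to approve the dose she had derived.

The dose cannot be approved yet, because mycoplasma could distort both axes. It can survive that treatment, escape agar and endotoxin checks, co-purify with vesicles and stimulate TLR2. Record its status as unknown and test retained medium by PCR. For replacement batches, add ciprofloxacin to the existing drugs at 10 µg/mL during washing and 5 µg/mL throughout culture. Test every daily harvest specifically for mycoplasma, since evidence for these doses is limited. Pool only harvests that pass both this test and plating, then rebuild the curve and choose the dose.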